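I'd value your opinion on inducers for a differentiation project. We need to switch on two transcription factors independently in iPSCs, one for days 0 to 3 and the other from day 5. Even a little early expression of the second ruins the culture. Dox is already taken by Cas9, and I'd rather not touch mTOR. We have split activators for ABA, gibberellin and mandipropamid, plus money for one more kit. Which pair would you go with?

I'd use gibberellin for days 0 to 3 and mandipropamid from day 5. They share no protein partners, and neither touches mTOR. Mandipropamid is potent and can be slow to wash out, so it suits the last step. Avoid pairing it with ABA, since those systems use the same ABI partner and closely related receptors, and ABA can activate the mandipropamid receptor.

Start around 10 µM GA3-AM, titrating from 1 to 100 µM, and replace it daily because the ester hydrolyzes in medium. Wash two or three times on day 3 and check that the first factor has gone by day 5. For mandipropamid, test 10 nM to 1 µM and use the lowest dose that works.

Your biggest risk is basal expression of the second factor, so I'd spend the money on a destabilizing domain for it. An ecDHFR tag, stabilized with 1 to 10 µM trimethoprim from day 5, means that protein made from leaky transcripts is mostly degraded. Check that the tagged factor still works. If it doesn't, put the tag on its activator instead.

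Give the two systems different DNA-binding domains, such as Gal4 and a synthetic zinc finger. Avoid TetR, and any dCas9 that could swap guides with your Cas9. Integrate the second cassette as a single copy at AAVS1 or CLYBL, insulated from neighboring promoters, and drive the activators from CAG to limit silencing.

Before committing, run several clones through day 5 with vehicle, dox, gibberellin, and dox plus gibberellin, with mandipropamid plus trimethoprim as the positive control. Look for the second factor and an early target by staining or flow, since bulk assays can miss rare leaky cells. Bank the tightest clones early.

If GA3-AM stresses the cells, use ABA at about 100 µM first and a lower dose of gibberellin second, provided that arm tests tight. If every clone leaks, deliver the second factor as modified mRNA from day 5.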